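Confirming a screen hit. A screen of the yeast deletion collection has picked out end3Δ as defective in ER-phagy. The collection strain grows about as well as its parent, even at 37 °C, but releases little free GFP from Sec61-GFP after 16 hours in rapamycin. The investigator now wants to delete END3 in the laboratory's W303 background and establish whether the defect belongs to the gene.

A hasty repeat would mistake death for blocked ER-phagy. END3 nulls should be temperature sensitive, so this vigorous stock is probably suppressed, although growth alone cannot prove it. Expect fresh knockouts to die extensively overnight, whatever the culture size. Check their viability early and late, but plan around auxin-inducible degrons on End3 and Pan1. Give 250 µM auxin for 90 minutes, confirm depletion, and add 200 ng/mL rapamycin. Score the percentage of Atg11 puncta overlapping Atg40 at zero and three hours. Vehicle and degron-free controls should roughly triple, while a defect in this early step blunts the rise.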